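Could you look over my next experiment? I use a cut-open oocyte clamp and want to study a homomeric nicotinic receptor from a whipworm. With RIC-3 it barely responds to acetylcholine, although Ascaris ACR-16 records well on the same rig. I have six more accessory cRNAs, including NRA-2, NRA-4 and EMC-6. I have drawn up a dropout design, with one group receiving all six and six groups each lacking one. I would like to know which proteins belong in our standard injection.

Build upward from RIC-3 instead. Every dropout group still contains five extra helpers, and helpers that work alone can suppress current in company. All seven groups could be blank while containing exactly the protein you need. That happens during expression, so the cut-open clamp will not avoid it.

Make five groups: Ascaris ACR-16 as you normally express it, your receptor with RIC-3, and that baseline plus NRA-2, NRA-4 or EMC-6 individually. Separate the two NRA proteins despite their reputation as partners. Deliver 12.5 ng per cRNA in 50 nL. Test 12 to 15 cells per group at 100 µM acetylcholine, side by side, until day three or later. Screen by whole-oocyte clamp if possible, since an entire cell may give just tens of nanoamperes.

The precedent is slim, so verify your leader with another frog's oocytes. A second helper earns its place only by improving on that leader, with total RNA matched using unrelated cRNA. Should all the singles stay silent, test pairs.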